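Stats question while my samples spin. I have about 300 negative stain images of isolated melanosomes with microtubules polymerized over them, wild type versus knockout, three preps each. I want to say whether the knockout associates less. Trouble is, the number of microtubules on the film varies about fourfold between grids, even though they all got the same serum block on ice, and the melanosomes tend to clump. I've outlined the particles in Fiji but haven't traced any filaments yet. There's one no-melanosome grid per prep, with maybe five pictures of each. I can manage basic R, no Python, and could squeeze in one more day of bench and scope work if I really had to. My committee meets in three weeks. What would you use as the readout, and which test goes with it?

I'd use the fraction of melanosomes touching a microtubule, minus the fraction expected by chance in the same image. That accounts for each field's filament density, and your existing pictures may do.

1. Blind the filenames, then trace the microtubules with Fiji's segmented line tool. Time ten images first, and take an equal random subset per prep if 300 is too many.
2. Fix a contact distance beforehand, say 25 nm from particle edge to filament edge. Count each clump as one object, since its members aren't independent.
3. Use a Fiji macro to drop each outline at 200 random positions on usable film in its own image, scoring contacts the same way. Keeping the shapes allows for big clumps hitting more filaments by accident.
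4. Pool the objects to get one observed minus expected value per prep, giving three per genotype.
5. In R, run t.test(wt, ko, paired = TRUE) if the genotypes were prepared side by side, or t.test(wt, ko) otherwise. Show all six points and the difference with its 95% confidence interval, since three preps can easily miss a modest effect.

Repeat this with single melanosomes only, in case the genotypes clump differently. Also plot the scores against filament density, because crowded fields leave little room to exceed chance. If density differs by genotype, compare over the shared range.

If tracing is too slow, overlay a few randomly shifted copies of the outlines and score their contacts by eye. It's noisier, but answers the same question.

Your no-melanosome grids are too thinly sampled to subtract, but check that they're nearly bare. Film blocked only on ice can stay sticky for microtubules once warmed, which inflates raw contacts and might contribute to your fourfold spread.

Analyze one prep of each this week before spending your spare day. If the blanks carry many filaments, use that day to repeat both genotypes with a second block before adding tubulin: 10% goat serum with protease inhibitors, 15 minutes at 37°C. Check that it works on your film by comparing blanks with and without it, and analyze the new grids separately. If chance contact is nearly saturated, try less tubulin. If neither applies, a fourth independent pair of preps will help more than extra pictures.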